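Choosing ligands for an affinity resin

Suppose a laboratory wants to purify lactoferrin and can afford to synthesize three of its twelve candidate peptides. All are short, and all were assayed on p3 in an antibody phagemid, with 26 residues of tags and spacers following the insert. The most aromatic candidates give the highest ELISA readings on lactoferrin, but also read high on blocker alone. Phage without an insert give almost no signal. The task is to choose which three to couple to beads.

Make the shortlist only after retesting the candidates with three alanines between peptide and p3. A hydrophobic peptide and a long tagged linker can together bind blocked wells, so the present readings may eliminate a selective ligand. Insert-free phage lack that pairing and cannot expose it. Titrate both formats at equal virion concentrations on target and blocker, each with its peptide-free control. Retain candidates whose background drops while target binding survives. Support for this spacer is limited, and intrinsically sticky peptides will stay sticky, so verify the chosen ligands on the resin.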